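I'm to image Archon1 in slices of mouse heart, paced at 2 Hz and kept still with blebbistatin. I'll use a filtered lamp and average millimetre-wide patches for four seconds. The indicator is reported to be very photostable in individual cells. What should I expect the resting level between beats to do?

Most people would fear contraction artifacts, but the blebbistatin deals with those.

I'm more concerned that I'll be reading bulk tissue, where anything that emits or absorbs can change and pass for signal. Through a mouse's skull, shifting blood absorption can imitate neural activation and suppression in calcium images. My counterpart would be the muscle's own fluorescence. If that fades, I'll see an apparent creeping hyperpolarization.

Stability in laser-lit cells doesn't predict drift in lamp-lit tissue: Archon1 brain slices lose about 4 to 5% in three seconds, possibly from fading background. For heart I can only suspect a decline. I'll record unpaced, quiescent sweeps with identical lighting and duration in each field, and image unlabeled slices too. Then I'll subtract the unpaced trace, divide by resting fluorescence, and check that a separate unpaced sweep flattens.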